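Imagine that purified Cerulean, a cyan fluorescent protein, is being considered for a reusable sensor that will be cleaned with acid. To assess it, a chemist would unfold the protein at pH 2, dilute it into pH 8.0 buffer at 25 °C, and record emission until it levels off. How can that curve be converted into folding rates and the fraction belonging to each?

Begin with a population of dark molecules that light up through one limiting step of rate k. The share still dark at time t is exp(−kt), so the signal is F = A[1 − exp(−kt)], where A is its final amplitude. Independent populations add:

F = Σ Ai[1 − exp(−ki t)].

Nothing in this expression identifies the limiting step. A molecule waiting to fold and one waiting for maturation, the chemistry that completes its chromophore, produce the same shape. Calling every term folding is therefore an assumption.

In a purified superfolder-derived GFP and its colour variants refolded from hot urea with thiols, a slow term carrying roughly 10–20% of the recovery has the maturation rate. That finding does not establish what acid-treated Cerulean does. A similar term here would, however, give a falsely low folding rate and distort the fractions.

We thus need maturation measured independently. Dithionite reduces the chromophore, leaving recovery limited by oxidation, maturation's slowest step.

1. Prepare a reference, borrowing the superfolder-derived protein's conditions. Heat 5 µM Cerulean at 95 °C for 10 minutes with 5 mM dithionite, 8 M urea, 1 mM dithiothreitol and 0.2 mM ethanedithiol at pH 8.0.
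2. Dilute this and the acid-unfolded sample 100-fold into the same aerated buffer at 25 °C. Measure at 25-second intervals for two hours, extending if necessary. Correct background with buffer alone and bleaching with undenatured protein.
3. Fit one term to the reference. Fit two and three terms to the acid sample, with unconstrained rates, and keep the simplest adequate description.
4. Compare its slowest rate with the reference rate.

Different rates leave the ordinary analysis standing, provided aggregation and drift are excluded. Where maturation overlaps folding, which can happen around 0.1 min⁻¹, the shared term must stay unassigned. For a distinct, matching third term, report probable maturation and specify whether the yield includes A3. Then remove A3 from the denominator and take A1/(A1 + A2) and A2/(A1 + A2) as your initial folding fractions.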